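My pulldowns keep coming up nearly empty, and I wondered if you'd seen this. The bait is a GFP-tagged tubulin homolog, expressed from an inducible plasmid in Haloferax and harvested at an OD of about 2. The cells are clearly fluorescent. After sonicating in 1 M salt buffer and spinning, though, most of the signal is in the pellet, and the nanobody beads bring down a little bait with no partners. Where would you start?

I'd start with solubility, since the beads can't capture bait that is in the pellet. There are three likely causes.

1. Overexpression and late harvest may be producing aggregates. These can persist after dilution, so keep inducer out of the preculture (with tryptophan, this requires trpA on the plasmid or chromosome) and induce only in fresh medium. Harvest at OD 0.4 to 0.8 and use the lowest induction that gives normal localization. Bright, static blobs suggest aggregation, and GFP can still fluoresce in aggregates. If single bright foci persist in growing cells, reduce or shorten induction.

2. The salt is low for Haloferax proteins, which can unfold or lose their partners at 1 M. Try 2 to 2.5 M KCl throughout lysis and washing, and confirm bead binding with free GFP.

3. The bait may be pelleting as polymers, with membranes or in unbroken cells. Check lysis under the microscope, add DNase, and try 0.5% Triton X-100 or DDM. Sonicate in short bursts on ice.

To separate these, split one mid-log culture into 1 M and 2.5 M salt, each with and without detergent, and compare supernatant and pellet fluorescence. Improvement in all four implicates the old culture conditions.

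If the bait becomes soluble but still comes down alone, try crosslinking cells with 0.5 to 1% formaldehyde for 10 minutes in Tris-free salts, then quench with glycine. Failing that, move the tag to the other end. Remove KCl before running gels, because potassium precipitates SDS.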